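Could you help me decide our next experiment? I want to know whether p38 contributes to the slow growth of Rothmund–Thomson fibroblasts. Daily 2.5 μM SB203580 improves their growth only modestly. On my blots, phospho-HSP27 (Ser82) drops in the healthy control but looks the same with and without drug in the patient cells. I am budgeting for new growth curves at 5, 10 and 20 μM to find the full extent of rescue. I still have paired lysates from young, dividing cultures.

Before paying for higher doses, probe those lysates for total MK2. Your plan assumes that p38 is still active, but Rothmund–Thomson cells can retain phospho-HSP27 when it is blocked, whatever healthy cells do. Extra drug could simply add off-target effects to your growth curves.

Run each vehicle and drug pair side by side, with good separation at 45–50 kDa. p38 phosphorylates MK2 directly, producing the upper band of a doublet, and that band decides your next move.

- If treatment removes the upper band and spares the lower, keep 2.5 μM. Your existing curves already describe growth with p38 inhibited, and the modest rescue suggests that p38 explains at most part of the defect.
- If the upper band survives, check the compound and dosing before interpreting growth.
- If vehicle gives no doublet, the test is inconclusive. Locate the shift using cells given 30 μM anisomycin for 45 minutes, and repeat.

Another kinase probably sustains the HSP27 signal, but the evidence is thin, so do not attribute it to RECQL4 loss.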